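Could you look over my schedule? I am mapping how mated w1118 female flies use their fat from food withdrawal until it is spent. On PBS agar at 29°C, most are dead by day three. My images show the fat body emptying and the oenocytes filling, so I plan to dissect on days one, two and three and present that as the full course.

Your schedule probably stops partway. PBS can shorten life below what reserves would allow. In flies that live longer, oenocyte droplets recede, and small droplets emerge in nearby fat body after about day five.

Switch to the salts, metals and buffer of the holidic diet, which permit up to roughly ten days. Autoclave 20 g agar in 850 mL water and cool to 60°C. Mix in 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separately add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Bring to one litre. Please confirm these remembered quantities.

Keep 15 females per vial at 65% humidity, changing vials every other day, and dissect through day seven or beyond.

As the evidence is sparse, pilot survival against PBS agar, water agar and pH-matched mineral agar without the slightly caloric acetic acid. Call reserves spent only after measuring triglyceride and glycogen near death.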